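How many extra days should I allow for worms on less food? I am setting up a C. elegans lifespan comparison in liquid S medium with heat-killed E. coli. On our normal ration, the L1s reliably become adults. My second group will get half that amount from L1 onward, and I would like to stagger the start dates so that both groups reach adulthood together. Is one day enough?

Staggering the start assumes that less food merely slows growth, but these larvae may never become adults. Live bacteria can often be diluted tens of times, whereas just halving heat-killed food can cause dauer arrest. Rear everyone on your normal ration, wash them as young adults, and divide them between diets then. No stagger is needed. If you need restriction from L1, try a dilution series of your own batch first, because the threshold is poorly established. Count adults daily for a week, and accept only a ration on which nearly all mature.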